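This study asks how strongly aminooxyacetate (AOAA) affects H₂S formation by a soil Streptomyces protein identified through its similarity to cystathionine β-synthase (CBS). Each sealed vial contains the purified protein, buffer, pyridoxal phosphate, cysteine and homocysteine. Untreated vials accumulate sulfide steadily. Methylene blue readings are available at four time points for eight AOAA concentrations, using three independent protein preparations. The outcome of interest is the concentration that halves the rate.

AOAA can raise H₂S in bacterial cultures when an apparent CBS is really a cysteine synthase that consumes sulfide supplied by another enzyme. That requires a separate producer and O-acetylserine for the consuming reaction. These vials contain one purified protein and no O-acetylserine, so there is no such sink to block. We will therefore use a standard inhibition analysis and expect sulfide formation to fall with dose.

We will subtract enzyme-free blanks and convert absorbance to concentration using sulfide standards prepared in matching buffer and AOAA. Initial rates will come from the linear portion of each time course. Remaining activity will be calculated as 100 × treated rate ÷ untreated rate, within each preparation.

We will fit a logistic curve against log AOAA concentration for each preparation and report the geometric mean IC₅₀ with its confidence interval. If activity never falls to half, we will report that the IC₅₀ exceeds the highest dose. Substrate concentrations, cofactor concentration and preincubation time will accompany the estimate. A lower rate will be read as inhibition of this protein's sulfide production.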